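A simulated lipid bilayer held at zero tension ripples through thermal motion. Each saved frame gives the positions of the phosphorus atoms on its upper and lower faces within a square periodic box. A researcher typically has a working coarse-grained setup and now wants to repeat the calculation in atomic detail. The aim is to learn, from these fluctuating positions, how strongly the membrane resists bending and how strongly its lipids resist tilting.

Begin with what produces a ripple. A surface can be displaced through bending, with modulus κ, or through lipid tilt, with modulus κθ. At thermal equilibrium their variances add, so in a box of side L a height mode of wavevector q obeys

⟨|h(q)|²⟩ = (kT/L²)[1/(κq⁴) + 1/(κθq²)].

Each leaflet also moves independently. Fourier transforming the two phosphorus surfaces and taking C(q) = Re⟨h₊(q)h₋(q)*⟩ averages away uncorrelated motion. The shared part fades near a decoupling wavevector qd, which introduces a factor approximated by 1 − (q/qd)⁴. Hence

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Use this expression only for q < 0.9qd. It has three unknowns, so that interval must contain at least four distinct magnitudes.

Periodicity determines whether it does. Only q = (2π/L)√(i² + j²), with integer i and j, can occur, and the fourth nonzero magnitude is 2π√5/L. We therefore need L > 2π√5/(0.9qd). Because N lipids of area a give L² = Na/2, the required N grows as 1/qd². Simulation time appears nowhere in this condition.

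This is why copying the coarse-grained box can fail. For DPPC, changing from MARTINI to CHARMM36 lowers qd from about 1.1 to 0.82 nm⁻¹, multiplying the required count by 1.8. The inequality leaves no margin, so in practice use no fewer than 1,500 CHARMM36 DPPC lipids. Approaching 5% precision takes about 1,800 and sampling on the order of a microsecond or more, since long atomistic waves relax slowly.

After running, fit all three parameters, recalculate the interval, and widen the box if it holds too few magnitudes. This check matters especially for other lipids, where the sizing is not established.

Finally, symmetry requires modes of equal magnitude to agree, so their scatter estimates the error. Vary the fitted range as well. When qd is near √(κθ/κ), tilt raises the curve just where decoupling lowers it, making κθ and qd difficult to separate.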